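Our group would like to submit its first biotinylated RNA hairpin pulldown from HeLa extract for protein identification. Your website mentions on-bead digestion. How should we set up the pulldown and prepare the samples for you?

I would start with a small pilot, then prepare at least three independent replicates each of your hairpin and a length-matched mutant or scrambled control, plus a beads-only control. These are reasonable starting conditions.

1. Use RNA with a terminal biotin on a spacer. Heat 100 pmol per pulldown to 95 °C for 2 minutes and snap cool on ice to favour hairpins over dimers, then add binding buffer.

2. Bind it to about 0.5 mg of washed magnetic streptavidin beads for 30 minutes and wash away free RNA. Avoid excess beads, since streptavidin peptides can dominate the digest.

3. Prepare 0.5 to 1 mg of extract protein per sample in 20 mM HEPES pH 7.5, 150 mM KCl, 2 mM magnesium chloride, 0.5 mM DTT and 0.05% NP-40, with RNase and protease inhibitors. Preclear on bare beads for 30 minutes.

4. Rotate the extract with the RNA beads for 1 to 2 hours at 4 °C, including 0.1 mg/mL yeast tRNA to reduce nonspecific binding.

5. Wash three times with 1 mL of binding buffer, then three times with buffer lacking detergent and inhibitors, which interfere with analysis and digestion. Move to a fresh low-binding tube for the last wash to leave adsorbed protein behind.

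6. Reserve 10% for a silver stain or a western for a known binder. Remove the liquid from the rest, and do not elute or add SDS sample buffer.

Please confirm the delivery date with us before starting, including whether the beads should arrive cold or frozen. Include a sample list identifying controls and replicates, the bead type and amount, and the final wash composition. Wear gloves throughout to limit keratin.

If the pilot shows heavy background, try washing with 250 to 300 mM KCl. If recovery is poor, check that the RNA survives in the extract, and use nuclear extract if you expect nuclear partners.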